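Dear student,

Seeing gut organoids stain brightly with calcein, you might decide that their export pump is weak. Yet those from microbially colonised animals can be brighter although the tissue expresses more pump, possibly because colonisation also induces enzymes that make the dye fluoresce. The general danger is a treatment that changes signal production along with the process being measured. That brings me to your proposal.

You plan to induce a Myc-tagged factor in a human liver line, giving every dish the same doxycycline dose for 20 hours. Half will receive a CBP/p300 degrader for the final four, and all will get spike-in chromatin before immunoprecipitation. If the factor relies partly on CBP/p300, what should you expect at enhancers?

A fall seems natural, but your drug targets transcription, which also produces what you detect. Binding corresponds to pumping, and transgene expression to dye activation. Below saturation, half as much protein again would erase a one-third loss of binding, leaving you convinced that the cofactor does nothing.

Such a rise is plausible, since hours of CBP/p300 degradation can increase doxycycline-driven expression in a thymic line. Liver cells may differ, and your spike-in won't tell you. You can't bypass expression as one can dye activation, so equalise it. Quantify nuclear tagged protein by immunoblot on your intended schedule, and titrate doxycycline separately if the arms differ. With abundance matched and depletion confirmed in the ChIP batch, real dependence should appear as lower enhancer signal.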